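Dark cerebellar neurons can suggest a failed injection of labelling vectors. Yet the cells may be infected: a driver vector diluted to suit the hippocampus often fails to switch on their fluorescence, probably because they need more copies.

Similarly, an inhibitor dose chosen on the most sensitive form of the proteasome, a protein-degrading complex, only partly blocks another form bearing the same target subunit. That subunit's contribution is then underestimated. In each case, calibration on a ready responder hides a reluctant one.

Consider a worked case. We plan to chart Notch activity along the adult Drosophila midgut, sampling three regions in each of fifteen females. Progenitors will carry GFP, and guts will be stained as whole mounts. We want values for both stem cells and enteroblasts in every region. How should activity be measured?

Again, unequal responders face one test, which may register only the stronger. Enteroblasts correspond to the hippocampal neurons and the sensitive proteasome. Their standard reporter, Su(H)GBE-lacZ, misses low stem cell activity, so the chart would show false zeros.

There is no dose to raise here, because the fly supplies the signal. The remedy comes from knowledge of this tissue: E(spl)mβ-lacZ reports weakly in stem cells and strongly in enteroblasts. Use it for both, identify stem cells by Delta, and subtract reporter-free background region by region. Then induce Notch RNAi in adult progenitors for up to a week, and verify that the weak signal is lost.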